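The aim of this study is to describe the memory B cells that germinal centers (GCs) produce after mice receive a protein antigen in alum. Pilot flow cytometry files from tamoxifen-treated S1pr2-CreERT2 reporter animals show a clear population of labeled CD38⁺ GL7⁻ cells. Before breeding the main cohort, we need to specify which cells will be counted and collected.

**Primary definition.** We will assign origin by division history within the labeled population. S1pr2-CreERT2 also marks activated B cells that become memory without entering a GC, so about half of labeled memory may be GC-independent. These cells arise throughout the response, and postponing tamoxifen will not remove them.

**Animals.** Mice will carry S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, and Col1a1-tetO-H2B-mCherry. Once doxycycline stops mCherry synthesis, each division halves the signal. We will avoid tdTomato because its spectrum overlaps with mCherry.

**Schedule.** On day 6 after immunization, we will inject 2 mg doxycycline intraperitoneally and begin six days of drinking water containing 1 g/L doxycycline and 5% sucrose. Tamoxifen gavage will follow on day 9, and harvest on days 12–19.

**Staining.** The panel will comprise B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Viability dye, CD4, CD8, NK1.1, and F4/80 will share a near-infrared dump channel.

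**Classification.** We will gate live, dump-negative singlets, followed by B220⁺, CD38⁺ GL7⁻, and ZsGreen⁺ cells. Each animal's follicular cells will define high mCherry, and its CD38⁻ GL7⁺ CD95⁺ GC cells will define low mCherry, meaning at least four divisions. Low memory cells will be collected as GC-derived and high cells as GC-independent.

**Excluded gates.** We will not require switching, which would lose about half the target or more. Nor will we require antigen binding, which can enrich GC-independent cells.

**Validation.** Because other laboratories report mixed results, the analyst must verify that nearly all GC cells are low, that high memory is almost entirely unswitched, and that low memory has more somatic mutations, CD80, and PD-L2.

**Limits.** We will report the low fraction as predominantly GC-derived, since extrafollicular proliferation also dilutes mCherry. If the cross proves impractical, we will sort labeled IgM⁻ IgD⁻ memory and draw conclusions about switched cells only.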